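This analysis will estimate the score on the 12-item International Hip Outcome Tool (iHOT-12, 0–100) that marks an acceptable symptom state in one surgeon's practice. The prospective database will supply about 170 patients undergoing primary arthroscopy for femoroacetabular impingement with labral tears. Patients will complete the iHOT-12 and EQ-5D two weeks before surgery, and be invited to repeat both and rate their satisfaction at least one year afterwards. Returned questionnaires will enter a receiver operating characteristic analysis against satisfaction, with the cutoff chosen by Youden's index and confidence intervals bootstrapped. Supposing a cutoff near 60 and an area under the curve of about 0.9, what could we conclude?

My first thought is about who returns the questionnaires. Responders could be older, more often female or less severely affected than nonresponders. But the ROC analysis compares scores between satisfied and dissatisfied patients, and Youden's index uses sensitivity and specificity, each calculated within one of those groups. Losing more dissatisfied patients would inflate the satisfaction rate without, by itself, systematically moving the cutoff. To shift it materially, I would need substantial dropout that depends on score within those groups, or missing patients who judge the same symptoms quite differently. A few points of drift is plausible, but nothing here suggests more. I can compare baseline characteristics in the database to document this.

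I also wonder about precision, since the dissatisfied group may contain only a few dozen people and Youden cutoffs move around in small samples. An area of 0.9 indicates strong separation, though, and the planned bootstrap will show the uncertainty if the cutoff is reselected in each resample. I would expect that to blur the threshold by several points, perhaps ten as a rough estimate, without undermining it.

I would conclude that a postoperative iHOT-12 score of about 60 is a reasonable threshold for an acceptable symptom state, defined by satisfaction, at least a year after primary arthroscopy in this practice. A randomly chosen satisfied patient would outscore a dissatisfied one about 90% of the time. I would report the interval, sensitivity, specificity and response rate, and use the cutoff as a local benchmark for the state reached, rather than the amount of improvement.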